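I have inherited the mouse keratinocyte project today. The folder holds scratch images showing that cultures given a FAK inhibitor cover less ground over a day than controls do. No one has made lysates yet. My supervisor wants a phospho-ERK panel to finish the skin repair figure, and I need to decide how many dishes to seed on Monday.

Above all, I need dishes for two harvests, at one hour and 24 hours, with vehicle partners for each. Slow healing cannot tell me where ERK went. Caco-2 cells can answer FAK inhibition with a quick, lasting phospho-ERK overshoot despite reduced FAK phosphorylation and motility. Labs using other cells get mixed answers, including drops and flat responses, so I must check my keratinocytes directly. I'll express phospho/total for both kinases relative to each vehicle partner, test in both directions, and let pY397 tell me whether the inhibitor worked.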